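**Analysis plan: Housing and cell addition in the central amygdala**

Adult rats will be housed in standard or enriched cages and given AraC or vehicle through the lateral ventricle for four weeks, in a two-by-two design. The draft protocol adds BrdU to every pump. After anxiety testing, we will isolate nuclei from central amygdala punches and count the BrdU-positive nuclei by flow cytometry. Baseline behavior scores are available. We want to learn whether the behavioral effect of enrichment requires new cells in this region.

A cytometer can detect a new cell only if BrdU reached its progenitor, and ventricular infusion mainly exposes progenitors close to the ventricles. AraC has a similarly short reach. Because our target lies laterally, the draft protocol could yield background counts in all four groups while leaving local division intact. The evidence for this limit is qualitative and supplies no cutoff distance, so we will test our region directly.

**Labeling.** BrdU will be removed from the pumps. Every group will receive it intraperitoneally once daily throughout infusion. Within the customary range of 50–200 mg/kg, we will use the lowest dose that gives dependable counts without impairing weight gain. Counts will be treated as relative because injections capture only some divisions.

**Validation.** Before the factorial experiment, a separate cohort will receive ventricular AraC or vehicle with injected BrdU. We will collect the target and a periventricular hypothalamic punch as a positive control. These will be processed separately, since pooling would conceal where suppression occurred. Punch size and gates will be fixed, and counting beads will provide labeled nuclei per punch.

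**Calculation.** For each region, we will report knockdown = 1 − (mean AraC count ÷ mean vehicle count), with a confidence interval based on animals.

**Decision.** Knockdown in both regions will allow the main experiment to begin. Knockdown in neither will prompt a review of delivery and dose. Knockdown confined to the positive control will indicate a working pump that probably misses the target's progenitors. We will then validate local infusion or select another target.

**Inference.** The housing-by-drug interaction will be interpreted in terms of new amygdala cells only if local knockdown is demonstrated. Otherwise, a preserved enrichment effect will say nothing about them. Any lost effect could also reflect suppression in periventricular regions.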